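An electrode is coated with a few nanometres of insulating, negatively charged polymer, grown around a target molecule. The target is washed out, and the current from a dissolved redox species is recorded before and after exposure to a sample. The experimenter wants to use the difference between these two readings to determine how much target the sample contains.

The usual choice is a fast probe with a large baseline, but it can miss binding entirely. Treating solution transport and the film as approximate series resistances gives 1/I = 1/I_bare + R. Binding raises R by ΔR, so the fractional drop is S = ΔR/(1/I_bare + R + ΔR).

Before extraction, R can be large for every probe. Afterwards, R and ΔR can be negligible for ferrocenedimethanol or hexaammineruthenium, so S vanishes. Start instead with ferricyanide, which tends to remain hindered. This ranking has limited support, so verify partial current recovery after extraction and compare S with non-imprinted films.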